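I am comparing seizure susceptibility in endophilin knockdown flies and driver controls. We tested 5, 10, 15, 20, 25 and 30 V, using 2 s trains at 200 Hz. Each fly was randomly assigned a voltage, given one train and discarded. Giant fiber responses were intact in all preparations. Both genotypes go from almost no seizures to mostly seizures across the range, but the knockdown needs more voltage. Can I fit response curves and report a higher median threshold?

The standard analysis reads failure to seize as a threshold above the applied voltage, which can mislead when a fly has already received weaker trains. Those can apparently protect it, with some genotypes gaining more protection than others. Your flies each received one train, so no earlier train could have altered the outcome.

Go ahead with logistic regression of seizure outcome on voltage and genotype, allowing different slopes if needed. Report each genotype's voltage for 50% seizing and their difference, with confidence intervals. A clear rightward shift supports a higher threshold.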